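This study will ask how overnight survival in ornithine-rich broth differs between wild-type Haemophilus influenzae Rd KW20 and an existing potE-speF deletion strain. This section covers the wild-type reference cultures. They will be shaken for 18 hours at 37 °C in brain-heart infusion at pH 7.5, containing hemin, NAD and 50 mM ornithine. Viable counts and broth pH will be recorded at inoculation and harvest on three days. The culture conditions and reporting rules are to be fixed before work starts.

The conventional near-neutral start has a cost in ordinary overnight cultures of this strain. In shaken supplemented brain-heart infusion with no ornithine added, it gives roughly fourfold fewer live cells at 18 hours than a start at pH 9.0, which is the better default for yield.

Our reference cultures contain 50 mM ornithine, so that advantage does not apply. The wild type carries potE-speF, whose products turn ornithine into putrescine and make the broth more alkaline. At this ornithine concentration, viability drops below detection overnight in an operon-dependent manner, from pH 9.0 just as from pH 7.5. Adding NaOH would recover no yield, and removing ornithine would remove the treatment under study.

Survival will be calculated as harvest CFU/ml divided by starting CFU/ml, where CFU means colony-forming units. Plates without colonies will be reported as below the detection limit, with survival given as an upper bound. Turbidity will not be substituted, because it includes dead cells. Each day's pH change will accompany its counts. We will retain the planned start at pH 7.5.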